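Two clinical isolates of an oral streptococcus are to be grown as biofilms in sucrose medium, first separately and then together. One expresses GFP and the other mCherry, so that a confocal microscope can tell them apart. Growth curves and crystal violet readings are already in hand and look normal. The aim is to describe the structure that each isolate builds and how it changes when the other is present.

Most people would image this pair straight away. But each image reflects an isolate, a construct and their interaction, and one color per isolate cannot separate these. An mCherry construct can clump one isolate yet spare another. Growth and biomass measure amounts, so they can miss this rearrangement.

Therefore, build both isolates with both reporters. Image all four singly beside their unlabeled parents, using a common counterstain, and mix only oppositely colored strains that retain parental architecture. Evidence for this artifact is thin, so let your own images decide.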